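Several dead truncation mutants seem to prove a protein region essential. Yet deleting that region entirely can restore some activity, possibly because the shorter cuts left a piece that hindered the rest. Function need not decline steadily as more protein is removed.

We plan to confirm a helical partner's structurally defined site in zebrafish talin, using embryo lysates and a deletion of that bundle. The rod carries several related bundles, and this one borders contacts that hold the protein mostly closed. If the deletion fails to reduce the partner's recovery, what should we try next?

This plan also expects less protein to do less, although a cut can relieve interference.

- The hindering piece corresponds to the closed fold.
- The recovered activity corresponds to binding by other bundles.
- The mistaken verdict is reversed, since a real site would look unimportant.

Cutting further would only keep mixing lost sites with exposed ones.

Mammalian talin can recover more partner after losing a proven site, probably because wild type is a masked baseline. Suspect this in fish, and check it. Pull down the partner with short fragments containing the known bundle, other candidates and a predicted non-binder. Then test whether mutating the partner's motif abolishes binding to the deletion. If so, and other fragments bind, infer additional sites without rejecting the structure.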